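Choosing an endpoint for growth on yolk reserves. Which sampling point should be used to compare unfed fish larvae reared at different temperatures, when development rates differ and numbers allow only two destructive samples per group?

Sample at the same developmental stage in every group, once at hatching and once when the yolk is almost gone. That is close to peak tissue mass, whereas a fixed age would mostly compare development rates.

Find the second point by photographing a few live larvae daily, or twice daily in warm groups, and sampling at a preset threshold such as 5 to 10% of hatching yolk volume. Err early, because larvae start burning tissue around yolk exhaustion. Degree-days help with scheduling but can drift at temperature extremes.

Measure dry tissue and yolk separately both times. Tissue gained divided by yolk used gives conversion efficiency, and tissue gained per day gives growth rate. If the larvae are too small to dissect, use whole dry mass and standard length at the same two points.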